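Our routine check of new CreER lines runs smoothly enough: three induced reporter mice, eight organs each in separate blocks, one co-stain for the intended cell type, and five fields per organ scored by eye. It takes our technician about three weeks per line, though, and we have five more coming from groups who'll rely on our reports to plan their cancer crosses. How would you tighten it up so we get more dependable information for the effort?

I'd add uninduced controls first, because even rare tamoxifen-independent recombination can seed tumors in a cancer cross.

- Run three induced mice, three age-matched uninduced mice housed separately, and one Cre-negative control, covering both sexes.
- Recover the time by embedding all eight organs in two or three blocks.
- Scan whole sections and count in QuPath, since five fields miss rare off-target cells. Validate against some manual counts.
- Include skin, add CD31 throughout, and search vessels for labeled cells, since each line differs. Even a GFAP-CreER line can recombine in a few skin endothelial cells, enough to seed angiosarcomas with certain gene combinations.
- Standardize the reporter, dose and chase, and add marrow flow cytometry to catch blood lineage recombination.

Report efficiency, specificity and leak per mouse, and list the organs you didn't examine. Sensitive reporters such as Ai14 recombine more readily than many floxed alleles, so each group should confirm recombination of its own allele. Pilot the workflow on one line before committing the other four.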